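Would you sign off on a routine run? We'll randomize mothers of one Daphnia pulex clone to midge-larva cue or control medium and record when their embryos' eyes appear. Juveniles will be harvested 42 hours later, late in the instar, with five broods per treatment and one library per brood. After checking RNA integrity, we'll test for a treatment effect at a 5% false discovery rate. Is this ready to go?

One assumption needs attention, which is that a synchronized start gives a synchronized finish. Developing animals drift apart after the event used to time them. When sampling lands on a steep part of their trajectory, the drift can dominate the measurement, and randomizing a handful of units does not ensure balance.

By your harvest, some broods may be in premolt and others short of it. If the latter are mainly cue broods, genes that normally fall before molting will be scored as induced, and rising ones as repressed. Your false discovery threshold won't catch this.

The plan needs to allow for molt sub-stages, which can survive careful timing and have a larger effect than predator cue. Collect spare broods, since matching will cost you some. Stage every library by kkv and nvd1, which are high in premolt, viewing their levels on a principal component plot. If there is a split, restrict comparisons to sub-stages with both treatments replicated, and report the exclusions. Then derive a phase score from the two markers and test `~ phase + treatment` against `~ phase`, first making sure that the cue and control scores overlap.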